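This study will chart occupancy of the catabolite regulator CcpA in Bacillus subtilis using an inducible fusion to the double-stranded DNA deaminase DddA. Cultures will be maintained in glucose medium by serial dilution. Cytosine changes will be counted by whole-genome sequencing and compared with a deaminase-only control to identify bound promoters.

The default harvest will be 24 h. Longer induction need not add signal: LasR–AIDΔ promoter editing in Pseudomonas aeruginosa lacking uracil-DNA glycosylase peaks around then and subsequently declines. Because CcpA–DddA may differ, we will Sanger-sequence bulk amplicons of three known, detectably edited targets from three independent cultures at 12, 24, 36 and 48 h, banking pellets throughout. If editing falls beyond replicate variation, we will genome-sequence the peak pellets. Otherwise, we will sequence the earliest pellets showing maximal editing.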